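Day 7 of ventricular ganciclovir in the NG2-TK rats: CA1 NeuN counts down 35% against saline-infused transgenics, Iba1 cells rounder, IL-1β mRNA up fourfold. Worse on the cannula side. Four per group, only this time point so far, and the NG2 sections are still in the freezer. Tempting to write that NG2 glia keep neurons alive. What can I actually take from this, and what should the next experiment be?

You can say that ganciclovir in TK rats is associated with fewer NeuN-positive CA1 cells and inflammation, provisionally with four per group. You can't yet say that NG2 glia keep neurons alive, because depletion is unconfirmed and saline doesn't control for the drug.

The cannula-side bias fits either greater ablation or greater toxicity. Dying NG2 cells could inflame the tissue or pass activated ganciclovir to neighbours, the alkaline infusate could be harmful itself, or pericyte damage could cause vascular leak. NeuN can also fade in stressed but living neurons.

Stain the freezer sections first for NG2 with Olig2, and PDGFRα, and see whether depletion tracks neuronal loss. Add Nissl and Fluoro-Jade C for death, and PDGFRβ and IgG for pericytes and leakage.

Next, run transgenics and wild-type littermates with ganciclovir or pH-matched vehicle, at about 12 hours and days 1, 2 and 7, with six to eight per group counted blind. Sample that early because high doses can clear nearly all hippocampal NG2 glia within two days, with damage already under way, probably as survivors divide to fill gaps and become vulnerable. Timing varies with dose and between labs, so check it in a few rats first. If money is tight, prioritise wild types on ganciclovir, since damage there would point to the drug. Depletion preceding damage only in transgenics would support your idea, but separating lost support from the effects of cell killing needs a rescue, such as blocking IL-1, and ideally an independent depletion method.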